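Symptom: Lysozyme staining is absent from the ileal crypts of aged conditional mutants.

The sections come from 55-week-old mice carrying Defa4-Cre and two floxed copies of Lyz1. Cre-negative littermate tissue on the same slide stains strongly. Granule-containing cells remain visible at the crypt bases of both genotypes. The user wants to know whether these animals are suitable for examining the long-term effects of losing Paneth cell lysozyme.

Likely cause: The intended deletion has worked. Staining in the littermate tissue shows that the antibody and detection reagents are functioning.

What to consider: Age can change the meaning of a Defa4-Cre experiment when the deleted gene specifies several lineages. With Atoh1, limited evidence indicates that a Paneth-restricted defect in young mice broadens into general small intestinal secretory loss, while the colon is spared. Such animals need all their secretory lineages counted at the age of use.

Here the floxed gene is Lyz1, which encodes a secreted antibacterial enzyme. Goblet and enteroendocrine cells do not need it for their specification. Even if recombination reached a stem cell and spread through its crypt, that crypt could still make every secretory lineage.

Action: Continue with ordinary knockout validation. Confirm recombination by PCR on isolated crypts, and count Paneth cells with an independent marker such as MMP7, since lysozyme can no longer identify them. Then compare the mutants with their littermates and interpret the differences as direct or downstream effects of lysozyme loss.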